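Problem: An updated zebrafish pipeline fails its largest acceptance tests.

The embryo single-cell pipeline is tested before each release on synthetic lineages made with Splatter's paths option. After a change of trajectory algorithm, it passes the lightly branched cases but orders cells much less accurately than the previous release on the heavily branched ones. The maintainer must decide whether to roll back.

Synthetic expression need not match its lineage labels. With more branching, Splatter increasingly places unconnected segments close together, which can derail one algorithm while sparing another. The failures alone therefore cannot justify reverting.

Measure what percentage of nearest-neighbour connections bridge branches with no junction in common, before and after embedding. Check branch-coloured plots too, as this measure is unvalidated. Retest both releases on trees with few bridges, then on equally clean trees from an unrelated simulator. Roll back if the deficit persists, or if your embryos' lineages have similar overlaps.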